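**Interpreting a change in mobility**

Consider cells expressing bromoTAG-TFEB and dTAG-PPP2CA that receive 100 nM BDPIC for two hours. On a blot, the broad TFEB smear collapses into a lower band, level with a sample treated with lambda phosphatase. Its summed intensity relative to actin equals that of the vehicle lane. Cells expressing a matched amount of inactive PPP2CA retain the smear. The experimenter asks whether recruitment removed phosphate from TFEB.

Bridging compounds can mislead when they deplete their target. Chloroalkanes acting on TFEB-Halo, for example, can make the band fade without moving. In this example the summed signal is conserved, so nothing has been depleted, and the straightforward reading is correct. The shift requires both compound and active enzyme and should be scored as dephosphorylation. To quantify it, divide the signal in the lower band by all TFEB signal in that lane, and compare with vehicle across replicates. The existing tag pair can be kept.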